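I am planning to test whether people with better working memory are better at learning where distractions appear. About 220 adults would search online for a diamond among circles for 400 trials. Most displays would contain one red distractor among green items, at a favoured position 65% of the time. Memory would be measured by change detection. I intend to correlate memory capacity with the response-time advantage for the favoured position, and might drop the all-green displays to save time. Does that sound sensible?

Keep the all-green displays, and hold off on the correlation until you know how reliable the scores are. You can expect a clear group advantage, but individual advantages in this task are unreliable. Removing bivariate outliers takes away about two thirds of their split-half reliability, so your plan could produce an empty null or a link carried by a handful of people.

1. Calculate suppression, S, as mean response time with rare-position distractors minus that with favoured-position distractors. Calculate capture, C, as rare-position minus all-green response time. Call memory capacity Y. Scoring accuracy will not solve the problem.

2. For each measure, split the trials randomly within conditions and correlate the two half-scores across people. Do this 5,000 times, correct with 2r/(1+r), and average.

3. Flag outliers by applying the minimum covariance determinant to each measure's odd-trial and even-trial scores. Report reliability both with and without those people, because extreme scores can be genuine.

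4. Calculate √(reliability of S × reliability of Y) both ways. This caps the correlation you can expect. With 220 people you have good power for an observed correlation of about .19, and a realistic relationship will fall well short of the cap.

5. If reliability is adequate, divide the rare-position trials into two non-overlapping halves, one for S and one for C. From the same trials they correlate at around .6, at least partly through shared noise.

6. Use those separate scores to calculate r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], since a memory link could reflect distractibility. Do so even if S and C now barely correlate, as halving can hide real overlap. Noisy capture scores adjust incompletely, so a surviving link need not be due to learning.

Run steps 1 to 4 on a pilot. If the cap leaves a plausible link undetectable, improve the task before recruiting, starting with more trials and measuring again because their benefit is unproven. If it leaves enough room, recruit and report both the raw and partial correlations.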